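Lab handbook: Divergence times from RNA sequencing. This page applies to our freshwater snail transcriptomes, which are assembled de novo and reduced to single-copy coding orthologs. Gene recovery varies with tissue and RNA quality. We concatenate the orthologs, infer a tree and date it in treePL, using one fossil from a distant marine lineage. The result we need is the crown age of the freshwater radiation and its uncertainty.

1. Build codon-aware and nucleotide alignments, because alignment can change relative branch lengths, and therefore ages, without changing relationships.
2. Filter each at three completeness levels, such as 15%, 50% and 80% of orthologs per snail, because sparse samples can distort depths. Keep the taxa defining the crown and calibrated nodes.
3. Redo branch lengths, smoothing cross-validation and bootstrap dating for every matrix. Fix the calibration to isolate processing.
4. Report the spread as a sensitivity range, because ages may differ by tens of percent, which bootstrapping one matrix cannot reveal.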